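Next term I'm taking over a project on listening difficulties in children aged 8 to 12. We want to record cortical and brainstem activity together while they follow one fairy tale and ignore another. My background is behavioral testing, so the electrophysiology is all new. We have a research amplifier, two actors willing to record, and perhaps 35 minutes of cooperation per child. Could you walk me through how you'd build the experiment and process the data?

I'd record one continuous EEG and extract both responses with temporal response functions, which estimate the brain's response to each voice by regression. Expect attention effects mainly in cortex, and treat the brainstem response as a measure of encoding.

For the experiment, I'd do the following:

- Record the actors separately, about 30 minutes each including practice material. Shorten long pauses to 500 ms, match levels and apply "peaky speech" resynthesis, using Polonenko and Maddox's code, to sharpen brainstem responses.
- Screen hearing and fit electrodes during a cartoon. Use 32 channels, including Cz, FCz and both mastoids, with impedances below 5 kΩ for passive electrodes. Sample at 10 kHz or more, passing roughly 0.1 to 3,000 Hz.
- Present both voices to both ears through insert earphones, at about 65 dB SPL combined. Separating them spatially helps if children struggle in piloting.
- Run three minutes of clicks as a quality check, a short practice, then 20 one-minute trials with comprehension questions and a break. Cue the target with a picture. Play ten passage pairs twice, swapping the target and counterbalancing order, since even one actor's passages can give different response sizes.
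- Record a copy of the audio on a spare channel, because millisecond timing errors blur brainstem responses.

Process the data in MNE-Python or the mTRF-Toolbox:

- For the brainstem, filter Cz minus the mastoids causally at 30 to 2,000 Hz and down-weight noisy segments. Zero this EEG during either voice's pauses longer than 490 ms, because cortical responses to pauses can shift the baseline and mimic a brainstem attention effect. Then deconvolve against each voice's glottal pulses. After subtracting the earphone delay, look for wave V around 6 to 9 ms, comparing conditions only if their baselines agree before zero lag.
- For cortex, start from the unmasked EEG, remove blinks, filter at 1 to 8 Hz and downsample to 128 Hz. Fit both speech envelopes together using cross-validated ridge regression over lags of -100 to 500 ms, then compare attended and ignored responses. Children's waveforms often lack an adult-like N1.

Pilot on a few adults, then children, checking that odd and even trials agree. If wave V is unreliable, pool across attention conditions and rely on clicks for individual measurements. Include age-matched controls, and if your 35 minutes includes setup, use just six to eight electrodes.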